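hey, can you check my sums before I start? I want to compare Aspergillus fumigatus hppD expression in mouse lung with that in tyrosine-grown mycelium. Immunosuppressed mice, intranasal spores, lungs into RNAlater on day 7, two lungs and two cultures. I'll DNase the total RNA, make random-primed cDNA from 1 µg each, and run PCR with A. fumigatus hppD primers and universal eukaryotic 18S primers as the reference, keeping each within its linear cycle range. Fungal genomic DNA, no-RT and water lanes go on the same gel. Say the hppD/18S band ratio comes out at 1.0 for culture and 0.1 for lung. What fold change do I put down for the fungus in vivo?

The arithmetic gives 0.1 divided by 1.0, an apparent tenfold decrease, but this holds only if 18S represents fungal RNA in both samples. In culture, all the RNA is fungal. In infected lung, most is mouse RNA, and universal eukaryotic primers amplify mouse 18S as well. With 1 µg in each reaction, the reference bands will look reassuringly similar while representing very different amounts of fungus. Linear cycling does not correct this, and the genomic DNA, no-RT and water lanes cannot reveal it.

The lung ratio is therefore approximately the relative expression in the fungus multiplied by the fungal fraction of the RNA. If that fraction were 10%, expression would be unchanged from culture. If it were 1%, expression would be tenfold higher, and at 0.1% it would be a hundredfold higher. As a rough estimate, fungal RNA makes up a few percent or less of an infected lung and varies between animals, so the error is large enough to reverse the conclusion.

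Mouse cDNA might also be amplified by the hppD primers. This is much less likely, since the mouse homologue is divergent and mainly expressed in liver and kidney, and a spurious product would have to match the expected size. An uninfected lung lane would check it, but would leave the reference problem untouched.

No fold change can be recorded from these ratios, and in particular they do not show tenfold repression. The reference should be replaced with A. fumigatus-specific primers for stable transcripts, such as tef1 and beta-tubulin, confirmed to give no product from uninfected lung. The same cDNA can then be used, preferably by qPCR. The figure to report is hppD relative to the fungal references in lung, divided by the same ratio in culture, stated as relative to tyrosine-grown mycelium, which is already induced.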